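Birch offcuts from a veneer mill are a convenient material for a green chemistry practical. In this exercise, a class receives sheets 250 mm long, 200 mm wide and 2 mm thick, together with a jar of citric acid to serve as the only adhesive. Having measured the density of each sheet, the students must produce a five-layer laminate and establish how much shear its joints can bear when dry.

The most important decision is where the solution goes. At every interface, an acid-treated surface should meet plain wood. Experience with household glue suggests covering both surfaces, but citric acid works differently: it esterifies hydroxyl groups in the wood, whose own polymers then hold the layers together. In poplar, matching coats on both surfaces can leave the plies badly separated, while a single coat bonds well. Birch is denser and needs its own testing, so use the poplar recipe as a first attempt.

1. Pick the five smoothest, lightest sheets to encourage uniform uptake.
2. Dissolve citric acid in an equal mass of water.
3. Set one sheet well away from the spray. Give each of the others 134 g/m² of solution on one side only. For an area of 0.05 m², this comes to 6.7 g.
4. Identify the wet sides with a corner mark, and oven-dry the veneers for six hours at 60 °C.
5. Pile the four treated sheets with their marks facing the ceiling and their grain running the same way. Cap the pile with the reserved sheet.
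6. Press for 20 minutes at 180 °C. Begin with 5 minutes at 1.5 MPa, rise to 3.0 MPa for 10, ease to 1.5 MPa for 2.5, and end with 2.5 at 0.5 MPa.
7. Saw the cooled panel, look for open joints and measure dry shear, taking 1 N/mm² as the pass mark.

Deep brown lines between layers are expected. If a joint opens, resist adding acid until you have ruled out an upside-down sheet and drifting spray.

Support for avoiding two coats is qualitative, and the fault could lie in either their location or the extra acid. A class can investigate by preparing several panels each with 6.7 g on one surface, 3.35 g on both and 6.7 g on both, holding the oven and press conditions constant.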